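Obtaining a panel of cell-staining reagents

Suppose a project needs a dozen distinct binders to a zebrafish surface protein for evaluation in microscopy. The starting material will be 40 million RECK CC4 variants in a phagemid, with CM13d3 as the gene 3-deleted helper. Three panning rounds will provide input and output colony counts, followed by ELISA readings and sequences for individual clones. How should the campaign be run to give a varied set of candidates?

The customary approach is to superinfect TG1 with helper before each round, but with CM13d3 this gives CC4 library titers several logs below the parent scaffold's. Panning recovers only a fraction of even a good binder's particles, so clones present in few copies are easily lost. A rehearsal with wild-type CC4 gives no warning, because it packages normally.

1. Construct the library in TG1 without helper and isolate the pooled plasmid. This provides DNA for transfer to the production host.
2. Electroporate the DNA into DH5alpha in which CM13d3 is already established. This is the step that restores titer. Keep that strain and helper together, because simply choosing an F-negative host may not be enough.
3. Plate dilutions and accumulate 120 million transformants. Threefold coverage preserves about 95% of equally represented clones, and a high titer later cannot replace clones missed here.
4. Following recovery, incubate overnight with shaking in a non-baffled flask at 32°C. Include 50 µg/mL ampicillin to maintain the phagemid and 70 µg/mL kanamycin to maintain the helper.
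5. Clear the culture by centrifugation and titer it on TG1 with ampicillin, since TG1 has the F pili needed for infection. Expect about 10^10 to 10^11 colony-forming units per mL.
6. Multiply the titer by the panning volume and divide by 40 million to get average copies per clone. A 1.5 mL input provides roughly 375 to 3,750, giving rare binders many chances of capture.
7. Buffer and block the supernatant and pan it directly, as these titers make concentration unnecessary.
8. Infect TG1 with the selected phage, purify the plasmids, and electroporate helper-carrying DH5alpha again for each later round. The selected pool is still a CC4 library and takes the same production route.
9. After round three, screen individual clones by ELISA and sequence the positives to identify duplicates. Take twelve distinct, target-specific clones forward to staining.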